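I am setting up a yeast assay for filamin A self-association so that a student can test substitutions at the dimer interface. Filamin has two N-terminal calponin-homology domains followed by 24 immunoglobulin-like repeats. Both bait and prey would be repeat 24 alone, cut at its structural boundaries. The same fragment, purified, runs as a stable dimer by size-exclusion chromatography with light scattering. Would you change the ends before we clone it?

I would leave the ends as they are. A domain-sized fragment can mislead when it carries an element that blocks its own binding site. That is the reason for starting some β-spectrin preys past the first helix of their second calponin-homology domain. Your construct excludes the calponin-homology region, and this exact fragment already forms the contact you want to measure. Trimming into it could destroy the fold or the interface.

Clone the complete repeat into both vectors with a short flexible linker. Test each fusion against the opposite empty vector, then titrate the wild-type pair on 3-aminotriazole to find a range in which it grows and the controls do not.

Have the student put each substitution into both partners, and also test it against wild type in both orientations. Spot equal cell numbers from several transformants, always beside the wild-type pair, and check expression wherever growth falls.

Finally, purify the most informative variants and repeat your light-scattering measurement, with a folding check such as circular dichroism. That will help distinguish interface defects from misfolding.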